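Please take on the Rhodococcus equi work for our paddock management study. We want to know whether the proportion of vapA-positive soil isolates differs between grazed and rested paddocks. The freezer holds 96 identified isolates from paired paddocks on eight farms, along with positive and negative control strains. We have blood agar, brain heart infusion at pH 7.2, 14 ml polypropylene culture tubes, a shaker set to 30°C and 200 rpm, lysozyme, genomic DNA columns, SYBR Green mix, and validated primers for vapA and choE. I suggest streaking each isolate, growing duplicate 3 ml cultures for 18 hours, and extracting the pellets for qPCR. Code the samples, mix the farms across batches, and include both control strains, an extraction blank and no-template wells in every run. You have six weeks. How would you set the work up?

My main concern is whether a vapA-positive isolate could turn negative between the freezer and the qPCR plate. The gene sits on the virulence plasmid, while choE is chromosomal, so cells that shed the plasmid would look like convincing avirulent R. equi. That risk matters chiefly during repeated growth around 37°C, when virulence gene expression makes the plasmid costly to keep. At 30°C and pH 7.2 those genes are largely quiet, and one plate followed by 18 hours of broth gives plasmid-free cells little chance to take over. I'm fairly confident these conditions will preserve what was frozen.

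The plasmid could also stay trapped in unbroken cells or be discarded during extraction. Rhodococcus has a tough envelope, but poor lysozyme digestion would weaken choE too, so I would see a failed sample rather than score a false negative. Genomic columns bind total DNA, with no selective precipitation to remove a large plasmid, and shearing hardly matters for short amplicons. The positive strain, grown and extracted alongside the isolates, would expose any systematic loss.

Could vapA DNA end up in the wrong tube? Dense cultures make that possible, but trace carryover would amplify many cycles behind choE, whereas a true carrier should give similar Cq values for both. The negative strain and blanks cover broader contamination, and ordinary melt curves should distinguish primer dimers. Coding and mixing farms also keep a bad batch from resembling a grazing effect.

I would set it up as you propose, growing plates and broths at 30°C. Eight batches of twelve isolates, in duplicate with your controls, would take about four weeks including qPCR. That leaves two weeks to finish the calls, decode the samples and compare grazed with rested paddocks within farms, counting each isolate once.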